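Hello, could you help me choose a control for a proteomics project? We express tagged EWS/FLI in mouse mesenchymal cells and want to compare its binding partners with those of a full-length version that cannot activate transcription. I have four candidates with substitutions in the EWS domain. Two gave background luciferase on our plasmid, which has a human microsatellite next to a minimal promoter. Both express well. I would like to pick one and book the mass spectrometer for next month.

Hold the booking until you have tested the candidates on a native promoter. Your dark mutants could match wild type there and still activate some endogenous genes, which would undermine your comparison. This behavior rests on limited evidence, so check it in your own cells.

1. Build a promoterless firefly vector containing about 1.6 kb of human NR0B1 promoter, with its microsatellite and start site. Use that repeat allele in the minimal reporter too, and prepare repeat-free counterparts.

2. Transfect all four candidates with each reporter, beside equally expressed wild type and EWS-deleted protein, plus empty vector.

3. Express firefly/Renilla as fold over empty vector, F. Keep a separate score for each design: (F_mutant − 1)/(F_wild-type − 1).

4. Shortlist only candidates indistinguishable from the deletion on both. One that works on either is unsuitable as your dead control.

5. Confirm by RNA sequencing against wild type. Microsatellites differ between mouse and human, so also deplete EWS/FLI in a Ewing sarcoma line, add back your candidate, and compare the number, size and direction of target changes with wild-type rescue.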